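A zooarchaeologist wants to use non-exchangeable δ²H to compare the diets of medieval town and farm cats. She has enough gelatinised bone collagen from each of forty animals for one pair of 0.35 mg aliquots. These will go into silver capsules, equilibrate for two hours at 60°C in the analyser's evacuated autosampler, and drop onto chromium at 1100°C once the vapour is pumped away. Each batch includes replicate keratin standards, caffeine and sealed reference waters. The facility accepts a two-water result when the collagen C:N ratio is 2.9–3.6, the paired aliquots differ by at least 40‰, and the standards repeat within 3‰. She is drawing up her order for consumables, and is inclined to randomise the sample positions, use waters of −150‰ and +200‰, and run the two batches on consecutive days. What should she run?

The 40‰ rule determines which waters are worth buying. Paired aliquots will differ by roughly the separation between the waters multiplied by the fraction of hydrogen that exchanges and keeps its label until analysis. Waters 350‰ apart therefore require a fraction above about 11%.

Around a fifth of collagen's hydrogen is exchangeable in principle, which would give a comfortable 70‰. However, vapour may not reach every site within two hours inside a folded capsule, and the most accessible sites can lose their label to residual moisture while samples wait. The effective fraction in this apparatus is uncertain. It may well be sufficient, but at 8% the pairs would differ by only 28‰, and well-preserved samples would be rejected with no collagen left for repeats. The shortfall would only become apparent on the second day.

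Other concerns carry less weight. Hot chromium largely prevents the hydrogen cyanide formation that biases nitrogen-rich materials, and caffeine provides a check. Consecutive days are acceptable because sealed waters tie both batches to one scale. Randomised positions keep drift and waiting time from masquerading as a difference between town and farm. Keratin need not exchange exactly as collagen does, since each pair supplies its own exchange estimate, although repeatable keratin values cannot guarantee that the collagen will clear 40‰.

She should keep the randomisation and consecutive batches, but pair the −150‰ water with one of known composition near +850‰. That 1,000‰ separation meets the rule with only about 4% exchange, for little extra cost. Because full exchange could then lift the enriched aliquots to around +250‰ or somewhat higher, her order should also include a sealed reference water near +400‰, so that both batches remain within the calibrated range.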